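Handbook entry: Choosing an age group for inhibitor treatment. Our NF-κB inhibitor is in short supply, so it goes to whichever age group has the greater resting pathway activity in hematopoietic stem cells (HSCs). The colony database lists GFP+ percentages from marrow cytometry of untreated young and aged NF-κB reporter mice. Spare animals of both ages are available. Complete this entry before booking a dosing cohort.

1. Rank the groups by endogenous activity in fresh cells. Measure phospho-p65 (Ser536) in pooled lineage-negative, Sca-1+, c-Kit+ (LSK) cells, and Il6 mRNA, surface IL-6R and surface TLR4 in HSCs. This decides the booking. The database can rank groups backward, possibly because GFP misses weak activity and strongly activated old HSCs differentiate out of the gate.
2. Tabulate GFP separately for HSCs (CD150+ CD34− LSK) and multipotent progenitors (CD34+ LSK). An HSC shortfall found only in aged mice is consistent with selective exit.
3. Culture paired LSK aliquots for eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. Poor induction suggests silencing or impaired signaling.
4. Plate 500 GFP+ and 500 GFP− HSCs per age separately in methylcellulose, then replate 5,000 cells on day twelve. Calculate 1 − (GFP+ secondary colonies / GFP− secondary colonies). A larger aged deficit supports loss of activated HSCs.
5. Book the group identified in step 1. Record any explanation of the GFP as provisional, because the evidence comes from one reporter line without fate tracing.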